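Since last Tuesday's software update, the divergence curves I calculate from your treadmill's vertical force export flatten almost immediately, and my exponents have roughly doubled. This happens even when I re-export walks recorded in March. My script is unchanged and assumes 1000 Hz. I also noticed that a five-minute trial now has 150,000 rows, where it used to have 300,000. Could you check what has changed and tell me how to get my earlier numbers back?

The export has almost certainly dropped from 1000 Hz to 500 Hz, since 150,000 rows over 300 seconds is 500 samples per second. Because the March walks are affected too, the change is in the export, and your original recordings are probably intact. I can't see your installation, but you can confirm it from the time column, where the step should now be 0.002 s instead of 0.001 s.

That would explain both symptoms. Your script treats each sample as 1 ms when it really spans 2 ms, so the curve reaches its plateau in half the apparent time and the slope doubles. Any embedding delay, neighbour exclusion window or fitting range specified in samples also covers twice as much real time, which is why simply halving the exponents won't reliably recover them.

The best fix is to look for an output rate or downsampling option in the export settings, set it to 1000 Hz and re-export. Check the filter settings while you're there, in case those were reset as well. Then run one March trial and compare it with its old export. You should get 300,000 rows and the same exponent. If the rows match but the exponent doesn't, overlay the two force traces and look for differences in smoothing or units.

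If 1000 Hz is no longer offered, set your script to 500 Hz, halve every parameter counted in samples, keep the embedding dimension the same and recalculate any filter coefficients. That rate is ample for walking, and the results should be close, though perhaps not identical. In that case, process the whole study at 500 Hz so all trials are comparable. For an exact match, use your archived exports or ask support for the previous software version.

Keep the old files from being overwritten, and have the script read the sampling rate from each file so a future change can't slip through.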